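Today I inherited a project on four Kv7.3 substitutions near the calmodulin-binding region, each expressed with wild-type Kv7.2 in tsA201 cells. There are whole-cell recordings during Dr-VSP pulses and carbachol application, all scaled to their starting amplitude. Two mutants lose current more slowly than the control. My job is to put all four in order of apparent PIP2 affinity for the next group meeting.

I cannot call the slow pair tighter binders yet. Slow kinetics could protect them in both assays even if they need more PIP2. I will retrieve unscaled densities at +40 mV and record matched transfections with and without PIP5K, then calculate mean density with kinase over mean density without. A larger ratio than wild type suggests lower apparent affinity, provided surface expression is normal and the deficit is fully rescued. Decay and recovery get their own columns. Such reversals have little precedent, so I would check one by diC8-PIP2 titration in excised patches.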